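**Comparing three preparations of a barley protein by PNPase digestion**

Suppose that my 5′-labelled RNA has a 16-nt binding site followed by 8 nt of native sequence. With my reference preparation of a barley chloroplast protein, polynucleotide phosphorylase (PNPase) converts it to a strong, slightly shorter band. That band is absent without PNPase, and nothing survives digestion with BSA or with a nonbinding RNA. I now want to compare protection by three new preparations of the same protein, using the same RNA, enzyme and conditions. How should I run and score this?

**Best answer:** Keep your RNA and measure the shorter band.

Tail length becomes a concern when a short site binds a protein but PNPase digests the tailed RNA without leaving anything. That outcome varies from lab to lab, and anyone facing it should compare tailed and trimmed versions. Your RNA already yields a protein-dependent fragment under the conditions you will use, so you can go straight to the preparations.

1. Measure their protein concentrations in the same way, so that each reaction receives an equal mass. Include the reference preparation in the run.
2. Make one mix of trace labelled RNA in your existing buffer. Give each preparation two tubes, one to be digested and one to receive no PNPase. The second accounts for nucleases that the preparation may carry.
3. Set up your usual controls, with equal-mass BSA in one and nonbinding RNA in the other.
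4. Preincubate and digest with the amounts, times and temperatures that give your present band. Stagger the additions so that every tube gets the same digestion time.
5. Stop the reactions, load equal volumes on a 20% denaturing gel and image it without saturating the bands.
6. Subtract background and calculate the following for each preparation:

   Protected fraction = (fragment signal + any full-length signal after digestion) ÷ full-length signal with that preparation but no PNPase.

The fragment belongs in the numerator because it is the protected product on this substrate. Each molecule carries one 5′ label, so its shorter length needs no correction.

Finally, divide each new preparation's protected fraction by that of the reference on the same gel, and report those ratios as their relative protection.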